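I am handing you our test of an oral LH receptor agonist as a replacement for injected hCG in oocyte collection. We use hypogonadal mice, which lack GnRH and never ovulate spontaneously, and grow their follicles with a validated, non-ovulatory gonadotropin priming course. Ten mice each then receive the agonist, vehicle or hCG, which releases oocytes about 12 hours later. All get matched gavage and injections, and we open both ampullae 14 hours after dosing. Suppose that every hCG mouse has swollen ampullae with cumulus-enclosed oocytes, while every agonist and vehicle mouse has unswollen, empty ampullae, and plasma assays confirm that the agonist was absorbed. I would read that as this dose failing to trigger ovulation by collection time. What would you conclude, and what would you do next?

An empty ampulla could mean that oocytes never arrived, or that they came and went, so I should check the timing first. Could the agonist have acted so early that we missed them? Most of the 12 hours after hCG is spent on the follicle's own program of gene expression, cumulus expansion and wall breakdown, which another ligand for the same receptor should not shorten much. From what I know of mice, cumulus masses then stay in the ampulla for several hours. Even release at 10 hours would leave something to find at 14 in at least some of ten animals. I can drop that explanation.

Could the follicles have been spent before dosing? These mice cannot generate their own LH surge, the priming is non-ovulatory, and every hCG mouse responded. That control also makes poor priming, handling stress and faulty dissection implausible. Chance is little help either, since a treatment that worked in half the mice would give ten failures about once in a thousand tries, although a response rate below roughly a quarter remains possible.

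Lateness is harder to dismiss. There are only two hours of slack, so an oral drug that needed three hours to reach an effective ovarian concentration would release oocytes at about 15 hours. Alternatively, a small molecule might clear before providing enough stimulation, whereas hCG persists for many hours. Detecting drug in plasma does not establish sufficient free drug at the receptor for long enough. But both possibilities would explain the proposed reading without contradicting it, because it is already limited to this dose and this collection time.

I therefore agree, with high confidence, that this dose failed to trigger ovulation by 14 hours and cannot replace hCG on this schedule. Next I would repeat the design with the present and higher tolerated doses, adding a collection at about 18 hours. Oocytes appearing only later would point to a lag, while oocytes appearing on time at higher doses would point to inadequate exposure.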